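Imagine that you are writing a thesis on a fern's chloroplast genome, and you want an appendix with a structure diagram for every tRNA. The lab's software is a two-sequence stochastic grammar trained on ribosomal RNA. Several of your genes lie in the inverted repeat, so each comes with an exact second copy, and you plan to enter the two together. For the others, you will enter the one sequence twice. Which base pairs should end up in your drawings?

Every rung in such a diagram comes from the grammar's most probable parse, which aligns the two inputs and folds them in one operation. The drawing therefore depends on the partner as well as on your tRNA. And notice that both halves of your plan supply the same partner, namely the tRNA itself.

You might expect that to be harmless. In fact, you will draw about six pairs for every five that the single-sequence grammar would give you, and the number of correct ones will be about the same. Sensitivity, or how much of the true structure you recover, holds steady. Positive predictive value, or how much of your drawing is true, sinks by some 10 percentage points. Perhaps the model has learned to read conservation as evidence of pairing, although that explanation is unproven.

So go looking in other plastids and in cyanobacteria. Align the homologs to your tRNA, pick one that is 55–80% identical, and fold those two together. That buys roughly 20 points on both measures over folding alone. If a gene has only its repeat copy for company, fold it by itself and draw that structure.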